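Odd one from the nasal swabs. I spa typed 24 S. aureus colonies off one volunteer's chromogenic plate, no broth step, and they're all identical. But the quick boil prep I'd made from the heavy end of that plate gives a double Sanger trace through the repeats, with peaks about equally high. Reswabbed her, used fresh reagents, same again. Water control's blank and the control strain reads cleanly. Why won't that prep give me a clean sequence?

Most likely she carries two S. aureus strains, and the second grows in the heavy end but doesn't form colonies you'd pick. Two spa types read cleanly through the shared flank, then double where the repeats diverge. Peak heights are only roughly quantitative, but equal peaks against 24 identical colonies suggest biased recovery. Picks represent only the pickable colonies, so yours don't establish which strain dominates, and more picks would share any bias.

The second strain may be inhibited by the agar except at high inoculum, especially if it's an MRSA plate. It could also be a small-colony variant fed by its neighbours, or simply pale or slow. Plate dilutions of the heavy growth on blood and chocolate agar for 48 to 72 hours in 5% CO2, then type every morphology, including pinpoints and satellites.

Less likely, a minority strain with a shorter spa amplicon is amplifying preferentially, or the overloaded prep is producing artefacts. For a quick check, amplify it at 1:10 and 1:100 and run it on 2% agarose beside a single-colony product. If band and trace become clean, just use less template. A persistent extra band supports a second strain, although equal-length alleles give only one band.

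Any extra band can be cut out and sequenced, and used to screen pools of ten colonies for a rare strain. If you still can't isolate it, clone the mixed product and sequence about a dozen clones. If you need rough proportions, deep sequence spa amplicons directly from a swab, alongside a whole-plate sweep to show which types grow.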